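Why should a dependable reaction falter on a real specimen?

Stained tissue yields far fewer peptides for mass spectrometry when its proteins are chemically treated in the crude lysate, probably because leftover eosin stain interferes. Washing the proteins first restores the yield. Whatever enters with a specimen can obstruct the next reaction.

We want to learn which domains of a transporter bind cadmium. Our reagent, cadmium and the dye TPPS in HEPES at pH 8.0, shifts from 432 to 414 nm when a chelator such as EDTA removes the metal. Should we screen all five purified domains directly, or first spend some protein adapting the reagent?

A recipe suited to simple solutions may lose its signal when samples introduce other chemistry.

- The stained lysate corresponds to each domain solution.
- Eosin corresponds to the protein itself, so washing cannot help.
- Lost peptides correspond to lost signal, making active domains look inert.

Adapt the reagent first. Proteins can hold liberated TPPS and push its absorbance to longer wavelengths, leaving a true binder without a 414 nm peak. Including 0.1% SDS suppresses this. Scan cadmium-free dye with each domain at 0.05 mg/mL, with and without SDS, and start screening in detergent once the peak holds at 414 nm.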